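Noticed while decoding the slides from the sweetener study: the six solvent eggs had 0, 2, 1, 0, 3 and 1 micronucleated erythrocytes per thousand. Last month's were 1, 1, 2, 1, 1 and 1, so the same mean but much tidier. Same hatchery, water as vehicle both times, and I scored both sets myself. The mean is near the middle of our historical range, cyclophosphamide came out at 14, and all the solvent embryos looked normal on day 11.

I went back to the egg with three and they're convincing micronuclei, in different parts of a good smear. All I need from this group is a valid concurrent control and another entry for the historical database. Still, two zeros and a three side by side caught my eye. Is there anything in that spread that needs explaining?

No, that spread is what you should expect when counting rare events. With a mean of about 1.2 per thousand, Poisson sampling alone gives a zero in roughly 31% of eggs, so two zeros out of six is right on target. A count of three or more turns up in about 11% of eggs, which means about half of all groups of six will contain at least one.

The variance of this set is about 1.4, close to its mean, as it should be. Last month's was about 0.17, so if anything that was the unusually tidy set, and I wouldn't use it as your benchmark.

With the mean in the middle of your historical range, healthy embryos and a clear cyclophosphamide response, you have a valid concurrent control. Keep the egg with three, enter all six counts in the database as scored, and carry on with the sweetener analysis.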